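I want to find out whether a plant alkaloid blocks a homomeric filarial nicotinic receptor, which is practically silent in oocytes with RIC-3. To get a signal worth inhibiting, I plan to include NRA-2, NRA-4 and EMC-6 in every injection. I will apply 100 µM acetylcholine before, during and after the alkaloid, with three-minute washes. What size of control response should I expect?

Your assay rests on three boosters having at least the effect of one. Where boosters all act on a single production line, they can instead jam it or drain its supplies.

In your oocytes, that might mean disrupted receptor assembly or RNAs competing for translation, and nobody yet knows which. Be prepared for erratic responses of around ten nanoamperes or none at all. Partial block would disappear into the noise, and you might shelve a feasible assay.

These helpers can give less current together than separately, so settle the recipe before using any alkaloid. Compare receptor plus RIC-3 with three groups that each receive just one extra helper, at 12.5 ng per cRNA in 50 nL. Record 12 to 15 cells from each on day three, looking for tens of nanoamperes. NRA-2 is the likeliest choice, though the ranking is uncertain. Once a second batch confirms your best helper, use it for the blocking experiments, and admit another only if the two together do better.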